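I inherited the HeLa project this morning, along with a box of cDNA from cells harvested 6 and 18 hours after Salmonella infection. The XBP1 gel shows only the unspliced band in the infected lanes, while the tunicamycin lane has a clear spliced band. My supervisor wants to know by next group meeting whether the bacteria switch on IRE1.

Most people would read the gel and answer no. But infection can deplete RTCB, the ligase that finishes splicing, while phosphorylated IRE1 signals to JNK. For now, my answer is "undetermined."

I need fresh lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours. I'll divide phospho-Ser724/total IRE1 by the matched mock ratio, blot RTCB, and see whether IRE1 knockdown prevents JNK phosphorylation. A reproducible rise in IRE1 phosphorylation counts as activation, with splicing reported separately. Other labs' findings vary, so I must check this in our cells.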